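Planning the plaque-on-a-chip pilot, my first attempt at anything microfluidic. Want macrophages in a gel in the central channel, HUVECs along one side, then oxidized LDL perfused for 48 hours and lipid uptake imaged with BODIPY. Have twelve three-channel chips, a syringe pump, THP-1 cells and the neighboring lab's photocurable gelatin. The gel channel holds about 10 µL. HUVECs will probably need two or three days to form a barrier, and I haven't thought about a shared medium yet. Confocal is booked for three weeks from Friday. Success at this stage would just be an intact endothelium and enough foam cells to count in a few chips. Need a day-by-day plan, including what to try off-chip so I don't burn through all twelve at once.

I'll budget three chips for practice, three for rehearsal and six for imaging, counting confocal Friday as day 21.

- Days 1 to 6: I'll practice filling and leak testing, and compare endothelial medium against a 1:1 RPMI mix on both cell types in plates.
- Days 4 to 10: I'll test curing, viability and 50 µg/mL oxLDL in 10 µL drops (5% gelatin, 5 million macrophages/mL).
- Days 8 to 14: I'll rehearse on chips.
- Days 11 to 14: I'll give fresh THP-1 48 hours of PMA (50 ng/mL), rest them, then load.
- Day 15: I'll coat with fibronectin and seed HUVECs (5 million/mL), tilting toward the gel.
- Day 18: I'll perfuse pregassed medium at 1 µL/min, four chips with oxLDL and two without, going static if bubbles persist.
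- Day 20: I'll fix with paraformaldehyde and stain with BODIPY, anti-VE-cadherin and DAPI, avoiding Triton.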